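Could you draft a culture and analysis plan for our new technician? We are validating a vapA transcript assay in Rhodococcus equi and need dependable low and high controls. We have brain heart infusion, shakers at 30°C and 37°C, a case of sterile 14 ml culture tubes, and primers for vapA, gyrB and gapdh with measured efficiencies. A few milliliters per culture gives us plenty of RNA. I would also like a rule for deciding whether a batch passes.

Put "glass" beside every growth vessel in the instructions. Your 14 ml tubes are probably polypropylene or polystyrene, and either can turn vapA on at 30°C. An affected low control may carry tens of times too much transcript and sit only a couple of PCR cycles from the high control, despite correct temperature and pH.

1. Grow three independent starters overnight in glass, using brain heart infusion at about pH 7, 30°C and 200 rpm.
2. Dilute each to an OD600 of 0.1, and put 3 ml into each of two loosely capped 16 mm glass tubes. Shake one at 30°C and its partner at 37°C.
3. Use a pilot growth curve to harvest both sets at the same growth phase. Check that the pH has not dropped, then stabilize the RNA promptly. A short spin in plastic is fine, but do not leave live cells waiting in it.
4. For each gene, compute Q = A^(Cq of the 30°C glass culture − Cq of the test culture), with A as the measured amplification factor per cycle. Normalized expression is Q(vapA) / √[Q(gyrB) × Q(gapdh)], provided both references are stable.
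5. Look for roughly a hundredfold or greater separation, and derive your pass limits from your own replicates. The low control should have measurable transcript but no VapA on an immunoblot. If separation is poor, first ask which tubes were actually used.

Should you need to use that case of disposables, test several from each lot alongside glass at 30°C, with identical volume and shaking. Approve a lot only if it agrees within replicate variation, and log its number. Approval does not carry over to the next lot of the same product.

This advice rests on limited evidence from overnight tube cultures, so recheck the size of any vessel effect if you move to flasks or exponential-phase harvests.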